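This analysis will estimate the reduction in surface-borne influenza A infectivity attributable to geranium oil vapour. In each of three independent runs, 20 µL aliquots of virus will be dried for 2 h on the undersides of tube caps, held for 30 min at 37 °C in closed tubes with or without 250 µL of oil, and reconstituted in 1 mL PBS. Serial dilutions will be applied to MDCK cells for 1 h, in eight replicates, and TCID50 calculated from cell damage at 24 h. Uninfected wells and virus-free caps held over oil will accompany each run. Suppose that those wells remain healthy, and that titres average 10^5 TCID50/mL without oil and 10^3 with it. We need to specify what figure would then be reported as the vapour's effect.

The vapour's effect is the ratio of infectivity recovered from caps that differ only in exposure to oil, so the question is whether anything else could create or compress a hundredfold gap.

Drying an enveloped virus for 2 h can cost a substantial fraction of its infectivity, perhaps a log or more. However, both sets of caps undergo the same drying and warming, so that loss cancels. It would matter if too little virus survived to measure a further fall. Assuming roughly 100 µL per well, the detection limit is a few to a few tens of TCID50/mL, and even the treated titre lies well above it.

Oil carried into the assay could damage cells or continue acting on virus. A saturated headspace of 1 to 2 mL holds roughly micrograms of oil, against about 220 mg in the reservoir, and diffusion across the tube takes minutes, so vapour remains available during exposure. Even a generous 10 µg deposited on a cap would give only 10 µg/mL after reconstitution, and about 0.1 µg/mL at the hundredfold dilution that sets the treated endpoint. Antiviral activity at that level is unlikely, and the healthy wells from virus-free caps argue against toxicity.

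A 24 h reading is early for influenza, since wells receiving very little virus may not yet show damage. Both absolute titres may therefore be low, but a shared shortfall cancels. To explain the gap, treated virus would have to remain infectious yet be selectively delayed enough to shift the endpoint by two tenfold dilutions, which is much less likely than inactivation.

The figure to report is therefore 5 − 3 = 2 log10, a hundredfold or 99% reduction in recoverable infectivity of dried virus after 30 min at 37 °C, relative to the matched no-oil control and scored at 24 h.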